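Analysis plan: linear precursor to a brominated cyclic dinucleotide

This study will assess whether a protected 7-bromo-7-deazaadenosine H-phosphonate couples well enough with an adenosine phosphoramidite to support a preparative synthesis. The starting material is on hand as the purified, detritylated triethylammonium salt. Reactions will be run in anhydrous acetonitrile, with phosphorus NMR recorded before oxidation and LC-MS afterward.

Reactivity will be judged only after dissolution is confirmed. The salt may be sparingly soluble, in which case low conversion would say little about the nucleoside or the activator.

The default preparation will therefore include acid and pyridine, although no trityl remains. Subject to protecting group stability, each mmol will be stirred for 10 minutes in dichloromethane (12 mL) with water (10 mmol) and 6% dichloroacetic acid in dichloromethane (12 mL). Pyridine (18 mmol), evaporation and three anhydrous acetonitrile co-evaporations will follow. Washing and chromatography are excluded to preserve the presumed activator, pyridinium dichloroacetate.

The residue, dissolved at 0.4 M in acetonitrile, will be diluted to 0.1 M with amidite solution (1.3 equivalents) alone. After 10 minutes at room temperature, signals near 140 ppm (new phosphite triester) and 0–6 ppm (retained H-phosphonate) will indicate coupling. Oxidation will use 3 equivalents of tert-butyl hydroperoxide for 30 minutes.

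Because the benefit is unquantified, omission may be tested side by side at small scale if untreated salt dissolves freely at 0.1 M.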